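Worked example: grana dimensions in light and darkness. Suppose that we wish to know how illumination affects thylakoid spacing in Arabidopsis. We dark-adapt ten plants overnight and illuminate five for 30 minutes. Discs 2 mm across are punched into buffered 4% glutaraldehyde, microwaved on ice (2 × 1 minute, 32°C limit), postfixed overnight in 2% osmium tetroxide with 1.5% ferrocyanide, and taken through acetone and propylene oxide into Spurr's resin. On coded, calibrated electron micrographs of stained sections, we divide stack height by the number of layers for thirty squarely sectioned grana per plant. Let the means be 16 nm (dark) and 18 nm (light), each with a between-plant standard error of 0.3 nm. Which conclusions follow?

If this result were wrong despite coding and calibration, the likeliest source would be specimen preparation, which neither control examines. Thylakoids might relax between illumination and immobilisation. However, small discs and microwave fixation limit that interval to minutes, and relaxation would tend to erase a difference. Stray light on dark samples would do likewise, so each group should be punched and fixed under its assigned lighting.

Fixation, dehydration and embedding can also change membrane spacing. Uniform shrinkage would alter both means while preserving their ratio. To create the whole effect, processing would have to shrink initially identical dark grana about 11% more than illuminated ones. That is possible but less likely than a real structural response, and high-pressure freezing would provide an independent check.

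The difference is 2 nm with a standard error of about 0.42 nm, giving a 95% confidence interval of roughly 1 to 3 nm. Illumination therefore increased the repeat measured in fixed grana by about 12%, probably reflecting expansion in the living leaf. The values need not equal native dimensions, and stack height per layer cannot show whether the lumen, the stromal gap or both widened.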